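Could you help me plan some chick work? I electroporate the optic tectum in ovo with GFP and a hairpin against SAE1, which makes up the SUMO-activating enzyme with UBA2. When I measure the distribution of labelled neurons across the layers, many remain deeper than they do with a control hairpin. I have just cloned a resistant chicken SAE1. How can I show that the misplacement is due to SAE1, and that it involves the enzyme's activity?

Clone chicken UBA2 as well, and make SAE1 plus UBA2 your central rescue condition. SAE1 is useful only as part of the heterodimer. Your hairpin does not target UBA2, but the cells may have little to spare, and surplus SAE1 could aggregate or be cleared. If you tried SAE1 by itself and saw nothing, you might abandon a real phenotype as off-target.

1. Start in cultured cells. Blot total lysate and the soluble fraction after expressing SAE1 with or without UBA2. Better solubility with UBA2 would warn you that the embryos may need both.

2. In eggs, run the control hairpin beside the SAE1 hairpin combined with empty vector, resistant SAE1, UBA2, or the two together. Keep the total DNA constant.

3. Put both cDNAs under the same promoter so that their expression overlaps in place and time. Add embryos receiving UBA2, or both cDNAs, without knockdown, since extra enzyme could itself move neurons.

4. Hold UBA2 steady and vary SAE1 in small increments. Use the least that gives complete recovery.

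5. Fix while control neurons are still settling, because a late harvest can miss a delay. Ask whether each group improves on knockdown and whether it reaches control. Success with only the combination argues for a specific effect that depends on the partner. Check that a UBA2 hairpin misplaces neurons similarly.

6. For your activity question, repeat the combined rescue with UBA2 lacking its catalytic cysteine. Loss of rescue at equal protein levels points to a need for catalysis.

7. Leave any SAE1 mutants until the wild type works, then match their levels and keep UBA2 present. Measure their solubility and activity too, because abundant partner can prop up a fragile protein.

I am extrapolating from a different enzyme in mouse cortex. Your SAE1-only embryos will show whether the tectum needs the extra partner.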